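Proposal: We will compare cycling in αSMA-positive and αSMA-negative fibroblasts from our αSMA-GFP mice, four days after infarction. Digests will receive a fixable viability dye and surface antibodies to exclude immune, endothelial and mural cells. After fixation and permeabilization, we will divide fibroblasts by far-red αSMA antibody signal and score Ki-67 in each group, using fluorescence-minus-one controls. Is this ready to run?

Review: Infarcts yield many dead cells that bind antibodies indiscriminately, but the viability dye excludes these.

An early harvest from reporter animals raises a subtler question, since a genetic tool trusted to reach all its targets can leave some untouched and shrink the apparent effect. In fungi, for example, genes silenced by a construct in culture can escape inside the host plant, making them look dispensable. In these hearts, GFP misses roughly 80% of αSMA-positive cells at day 4, so a GFP-negative group would be full of myofibroblasts.

For that to cause harm, however, GFP must decide which group a cell joins. Here the antibody decides, and a myofibroblast containing αSMA is counted as positive whether or not it glows green. The plan is ready. Run the stain as written, and compare Ki-67 between the antibody-defined groups in each heart.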